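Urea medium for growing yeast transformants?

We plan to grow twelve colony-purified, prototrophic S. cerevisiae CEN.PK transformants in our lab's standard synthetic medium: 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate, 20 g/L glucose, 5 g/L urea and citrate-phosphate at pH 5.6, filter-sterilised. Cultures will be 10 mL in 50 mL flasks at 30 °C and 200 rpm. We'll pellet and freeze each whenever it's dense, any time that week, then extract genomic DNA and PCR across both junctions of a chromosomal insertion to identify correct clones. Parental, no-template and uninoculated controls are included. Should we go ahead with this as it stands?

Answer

All these cultures have to deliver is enough intact genomic DNA for a few PCRs, so I would judge the medium against that. Urea at 5 g/L is about 83 mM, supplying roughly twice the nitrogen of the usual 5 g/L ammonium sulfate. Prototrophic CEN.PK uses it well, and the glucose will run out first. Its urea amidolyase does require biotin, but your nitrogen base includes that vitamin, and any modest slowing is harmless when you harvest by density.

Urea breakdown could matter if it made the cultures alkaline or damaged the cells. However, spontaneous decomposition at 30 °C and pH 5.6 is very slow over a week, and filtering avoids the heat that would accelerate it. S. cerevisiae has no urease and breaks urea down internally, largely as needed, with your buffer there to absorb modest pH changes. The concentration is also far below the several molar needed to denature proteins, and most leaves with the supernatant.

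The loose harvest schedule means that some flasks will sit in stationary phase for days, perhaps with limited aeration at 10 mL in 50 mL. Those cells have tougher walls and may give up less DNA. Still, a dense culture holds around a billion cells, containing over ten micrograms of nuclear DNA, while each PCR needs about ten nanograms. Even recovering one percent would cover both junctions several times over.

Growing without selection would be a concern for a plasmid, but your insertion is chromosomal and the clones are already colony-purified. Ten or so further generations give a rare loss event very little opportunity to take over. That purification also dilutes away leftover transforming DNA, while the parental and no-template reactions will expose nonspecific bands or reagent contamination.

Yes, go ahead exactly as written. I am very confident that neither the urea nor the variable harvest day will change which clones score as correct, and using the medium your lab already makes is the sensible choice for this job.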